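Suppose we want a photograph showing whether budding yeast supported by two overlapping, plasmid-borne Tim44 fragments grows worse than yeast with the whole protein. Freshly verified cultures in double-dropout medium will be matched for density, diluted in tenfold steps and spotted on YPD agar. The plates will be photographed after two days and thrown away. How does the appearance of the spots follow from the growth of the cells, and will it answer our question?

Start with one deposited cell. While it grows exponentially with doubling time T, it yields about 2^(t/T) descendants in time t. Equal inocula therefore give different amounts of growth when their doubling times differ. The slower strain forms smaller colonies and fainter spots, most clearly at high dilution.

Next, consider what could distort that comparison. When split Tim44 yeast is propagated without selection, full-length protein can reappear within a night, because viability can be satisfied by an intact copy as well as by two halves. Cells taken from such a culture could show a misleadingly mild defect in the next experiment.

Here, however, verified cells meet rich medium only in the final readout. Each founder stays where it lands, so an occasional faster clone, whatever its origin, grows locally and is never used to seed another culture. Rich plates do reveal the split Tim44 defect in endpoint spot tests of two to three days, and this test falls within that window.

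Spot both strains on the same YPD plate, photograph it on day two and compare matching dilutions as planned.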